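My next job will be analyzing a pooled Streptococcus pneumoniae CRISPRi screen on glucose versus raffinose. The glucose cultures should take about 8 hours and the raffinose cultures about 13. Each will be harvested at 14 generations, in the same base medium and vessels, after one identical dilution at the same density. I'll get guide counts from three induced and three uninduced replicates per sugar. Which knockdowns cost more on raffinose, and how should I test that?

The different running times catch my eye. In a pooled pneumococcal CRISPRi library, log2 fold changes don't scale linearly between conditions grown for 7 and 14 generations, and dividing by generations leaves differences that can be read as condition-specific requirements. So I need to know whether these cultures go through different numbers of doublings.

They don't. Raffinose takes five more hours, but both sugars finish at 14 generations, with the same vessels and dilution. Each library gets the same number of population doublings over which weak strains can fall behind. There is no gap in generations or handling to correct, and an effect of the sugar is exactly what I'm being asked to find.

I'll give DESeq2 the raw counts and fit ~ condition * exposure, with sugar as condition and exposure coded as induced or uninduced. With glucose and uninduced as the references, a negative interaction means a knockdown costs more on raffinose. I'll test that term with lfcThreshold=1 and alpha=0.05 and report the resulting genes as usual.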